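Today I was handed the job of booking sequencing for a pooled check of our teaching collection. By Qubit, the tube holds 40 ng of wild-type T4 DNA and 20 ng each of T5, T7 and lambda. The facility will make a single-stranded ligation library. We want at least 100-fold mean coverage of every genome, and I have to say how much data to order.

The limiting genome will be T5, since at about 121 kb it is the longest of the three smaller inputs. It needs 12.1 Mb. Taking its 20% share at face value, I would order about 60 Mb.

But that share depends on the T4 measurement. Qubit appears to under-read glucosylated, hydroxymethylated DNA about threefold, so the tube probably holds around 120 ng of T4. I cannot count on it dropping out, as it would in multiple displacement amplification. Ligation will carry much of it through, at the other genomes' expense.

I therefore multiply each Qubit mass by a factor, 3 for T4 and 1 for the rest, and divide by the new total of 180 ng. T4 gets about two thirds of the reads, and each other phage gets one ninth. An order of 60 Mb would cover T5 only about 55-fold.

I need 12.1 × 9, or about 110 Mb of mapped data, plus the usual allowance for losses.

The factor is approximate and may overstate T4's reads. I will check it by dividing the clean T4 stock's absorbance-to-Qubit concentration ratio by lambda's.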